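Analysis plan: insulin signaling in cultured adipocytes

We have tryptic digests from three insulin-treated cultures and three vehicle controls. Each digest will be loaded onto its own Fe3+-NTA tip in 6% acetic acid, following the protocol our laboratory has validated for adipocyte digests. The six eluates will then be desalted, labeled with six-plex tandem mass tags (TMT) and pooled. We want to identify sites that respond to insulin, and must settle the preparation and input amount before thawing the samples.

Enrichment will use the established buffer and input amount. The deciding consideration is the order of operations. Phosphopeptides that already carry TMT can pass through Fe3+-NTA in 6% acetic acid, so a pool labeled beforehand would call for 0.5% acetic acid, near pH 3, and a recovery measurement with labeled material. Our peptides receive their tags after leaving the tips. They bind as unlabeled peptides, and our existing validation applies.

We will enrich equal peptide masses on tips from one batch, alternating treated and control samples. Consistent handling matters because the samples remain separate at this stage, and any difference between tips will enter the reporter ratios. After desalting and drying the eluates, we will label them, check labeling efficiency, quench, pool and desalt for acquisition.

Reporter intensities will be log-transformed and normalized across channels. For each confidently localized site, we will compare insulin with vehicle using a moderated t-test, treating cultures as replicates and controlling the false discovery rate at 5%. No material needs to be reserved for a loading-buffer pilot.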